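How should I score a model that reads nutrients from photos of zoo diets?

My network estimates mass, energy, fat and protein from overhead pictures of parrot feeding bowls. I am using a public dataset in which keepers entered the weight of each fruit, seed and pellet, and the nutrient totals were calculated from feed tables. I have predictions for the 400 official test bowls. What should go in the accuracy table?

A total calculated from ingredient weights inherits every mistake in those weights. If 20 g of sunflower seed was entered as 2,000 g, a sensible prediction looks like a huge underestimate. Even when fewer than 1% of bowls are affected, direct scoring can give agreement limits several times too wide.

So put the predictions aside and tabulate each target's quartiles, standard deviation and extremes in every split. Compare each ingredient with its usual ration, and check that the ingredients add up to the bowl's stated mass. Open the photos of anything odd. Repair a weight only on independent evidence, such as an unmistakable decimal slip, and recalculate mass and all nutrients. Keep real large feeds, exclude irreparable records from the corrected set, and log each decision.

Your table should show the same predictions scored against both published and corrected labels, with counts of repairs and exclusions. Taking d as prediction minus reference, give mean absolute error, mean(|d|), and Bland–Altman limits, mean(d) ± 1.96 × SD(d). If the audit finds nothing, one set of scores is enough.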